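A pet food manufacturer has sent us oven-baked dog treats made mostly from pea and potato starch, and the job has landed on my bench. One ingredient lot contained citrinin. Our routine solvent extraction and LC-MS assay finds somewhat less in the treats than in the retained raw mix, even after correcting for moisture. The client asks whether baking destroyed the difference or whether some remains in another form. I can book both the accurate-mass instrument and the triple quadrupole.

Anything bound to starch would escape our extraction, so I need a reference digest to show me what to seek. Methyl glucoside would be quicker, but it can deplete citrinin and leave no recognizable conjugate.

I will dry 200 µg citrinin onto 100 mg soluble starch and heat it for an hour at 140 °C, with single-ingredient controls. Then I will add 2 mL water and 100 µL heat-stable α-amylase and hold it at 95 °C for 30 minutes. The intact ester hardly registers, so my accurate-mass targets are the protonated products lacking both water and CO₂: m/z 369.154 for glucose and 531.207 for the disaccharide.

Signals from treats will be faint, so I will develop triple-quadrupole transitions for 369 from that digest. Each 1 g sample gets 4 mL acetate buffer (50 mM, pH 4.9) and 200 µL amylase, the same hot incubation, and then 1 mg amyloglucosidase overnight at 55 °C. I will measure free citrinin and decarboxycitrinin too.

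The evidence is thin, so I will check the procedure on spiked mix that I bake myself. Calibrating against citrinin probably understates the conjugates, and their toxicity is unknown.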